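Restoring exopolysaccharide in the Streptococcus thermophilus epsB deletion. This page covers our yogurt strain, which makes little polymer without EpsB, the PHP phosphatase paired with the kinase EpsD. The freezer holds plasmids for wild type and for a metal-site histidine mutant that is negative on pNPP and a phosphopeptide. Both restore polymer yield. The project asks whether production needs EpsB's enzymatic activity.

Declaring catalysis unnecessary would be premature, because such histidine mutants can still dephosphorylate their kinase. How often is unknown, so check yours.

1. Also change the motif III catalytic arginine to alanine, which more probably abolishes activity.
2. Incubate each mutant with phosphorylated EpsD for two hours, using wild type to confirm that conditions work.
3. Immunoblot, requiring phosphotyrosine per total EpsD to match the no-enzyme control, since loss reveals activity.
4. Complement with a folded, normally expressed mutant that passes. Only its rescue, with EpsD hyperphosphorylated, supports a noncatalytic role.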